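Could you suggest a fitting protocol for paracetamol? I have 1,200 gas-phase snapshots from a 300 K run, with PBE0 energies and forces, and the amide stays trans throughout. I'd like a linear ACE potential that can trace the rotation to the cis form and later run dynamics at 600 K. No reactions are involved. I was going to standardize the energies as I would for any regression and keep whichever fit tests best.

Anchor the energies to isolated atoms instead. Centering usually tests slightly better, but it tells ACE that free atoms are as stable as paracetamol, and your unseen amide barrier could turn into a drop.

1. Run each element as a lone atom in its ground spin state, with identical PBE0 settings, to get E0(Z).
2. Hold the one-body terms at E0. Train on forces plus E_total − Σ N_Z E0(Z), N_Z being each element's count. Subtract only once, and disable centering and intercepts. This step matters most.
3. Use a many-body inner cutoff and a low-degree pair basis for repulsion.
4. Minimize the weighted squared error plus λ‖Γc‖², where c contains the coefficients and diagonal Γ contains Σ(n^p + l^p) over radial and angular indices.
5. Tune λ and p against validation data and extended PBE0 torsion and stretch scans, favoring curves without false dips.
6. Try new scans, then recompute snapshots from the model's 600 K dynamics.

Don't skip those checks, since the scan evidence is narrow and the high-temperature benefit is only inferred. Hotter training frames should also help.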